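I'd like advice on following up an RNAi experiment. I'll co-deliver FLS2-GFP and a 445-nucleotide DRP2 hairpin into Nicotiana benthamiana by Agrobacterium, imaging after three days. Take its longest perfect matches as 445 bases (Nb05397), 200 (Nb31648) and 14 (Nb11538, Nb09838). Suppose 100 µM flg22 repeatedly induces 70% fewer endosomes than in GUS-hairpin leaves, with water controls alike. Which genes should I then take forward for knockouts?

My first question is which transcripts this hairpin can actually silence. Dicer will cut it into small RNAs of about 21 to 24 nucleotides. The 445-base match to Nb05397 and the 200-base match to Nb31648 both supply many perfectly complementary guides, so I'd expect both genes to be knocked down, and I can't favour one because its match is longer.

Could Nb11538 and Nb09838 be silenced too? With no perfect stretch beyond 14 bases, every guide would carry at least one mismatch against them. Plant small RNAs tolerate some mismatches, and secondary small RNAs can extend the targeted region, so I can't call it impossible. But to change my choice, those weaker routes would have to deplete the proteins substantially within three days. That seems unlikely beside hundreds of perfect guides against the other two, and gene-specific RT-qPCR outside the hairpin region would cheaply confirm it.

Then I wonder what the delivery does. Agrobacterium stimulates defence, and a hairpin engages the silencing machinery, either of which might alter FLS2-GFP abundance or trafficking. However, the GUS-hairpin leaves share both, along with the infiltration and the high flg22 dose. Agrobacterium's own flagellin is also poorly recognised by FLS2. Similar water controls argue against a baseline difference, so these shared treatments are a poor explanation for a repeatable 70% reduction. I'd just confirm comparable plasma membrane fluorescence in the images.

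I would take Nb05397 and Nb31648 forward, making each single knockout and the double, because the hairpin cannot tell me whether one matters or both act redundantly. I'd leave Nb11538 and Nb09838 aside unless their transcripts unexpectedly fall. Since losing redundant dynamins can impair viability or fertility, I'd maintain a line with one gene heterozygous in case the full double cannot be recovered.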